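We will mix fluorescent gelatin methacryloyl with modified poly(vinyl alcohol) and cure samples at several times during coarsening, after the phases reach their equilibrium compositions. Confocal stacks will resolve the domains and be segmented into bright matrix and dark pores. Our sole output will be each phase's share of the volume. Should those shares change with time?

Sorting an image into walls and holes raises the question of whether everything bright is really wall. Stray outlines distort measurements that depend on where the boundaries lie. In these blends, matrix droplets trapped within pores can make distance-transform diameters much too small.

You may well have such droplets, but you are only totalling volumes. A droplet belongs to the matrix phase wherever it sits, so it is counted properly. With equilibrium compositions reached, conservation of material means that the shares should stay roughly constant as the domains enlarge. Proceed as drafted:

1. Correct the loss of intensity with depth.
2. Segment the two phases consistently across all times.
3. Divide each phase's voxel count by the total in that unedited mask.
4. Average over several fields per gel and plot against time.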